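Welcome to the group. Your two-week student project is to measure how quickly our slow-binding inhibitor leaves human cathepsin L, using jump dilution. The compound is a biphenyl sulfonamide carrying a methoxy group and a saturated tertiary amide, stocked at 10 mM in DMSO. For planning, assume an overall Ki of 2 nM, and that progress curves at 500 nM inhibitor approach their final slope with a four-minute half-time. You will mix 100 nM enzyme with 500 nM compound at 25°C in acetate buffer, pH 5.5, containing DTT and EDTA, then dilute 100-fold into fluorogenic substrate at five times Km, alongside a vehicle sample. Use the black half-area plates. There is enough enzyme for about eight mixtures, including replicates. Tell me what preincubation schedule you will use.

The preincubation has to bring binding essentially to equilibrium. With 500 nM compound, 100 nM enzyme and a Ki of 2 nM, about 400 nM remains free and equilibrium occupancy is about 99.5%. That depletion could stretch the four-minute half-time to roughly five minutes at worst, while the absence of competing substrate should, if anything, speed binding. Thirty minutes therefore provides at least six half-times, or about 98% completion.

A series of preincubation times would be worthwhile if the complex were likely to keep changing, for example through slow covalent attachment to the catalytic cysteine. However, the sulfonamide, methoxy group and saturated tertiary amide provide no credible electrophile under these conditions, and none should react with DTT. A slow conformational tightening is possible, but the approach to the final slope should already include it. Nothing stated points to a further, slower step, so dividing eight mixtures among several times would sacrifice replication for little return.

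A much longer incubation also has little to offer, since it adds almost no occupancy and risks autolysis. At pH 5.5 with DTT and EDTA, half an hour is reasonable, and the equally aged vehicle sample provides the reference.

The remaining question is whether recovery will be visible. Dilution leaves 1 nM enzyme and 5 nM inhibitor. Assuming competitive binding, substrate at five times Km raises the apparent Ki to 12 nM, so activity should return to about 70% of vehicle. That is ample, although the fit should allow for rebinding, because the observed recovery constant will somewhat exceed the dissociation constant.

With high confidence given the planning values, the schedule will be a single 30-minute preincubation at 25°C, using four inhibitor mixtures and four matched vehicle mixtures.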